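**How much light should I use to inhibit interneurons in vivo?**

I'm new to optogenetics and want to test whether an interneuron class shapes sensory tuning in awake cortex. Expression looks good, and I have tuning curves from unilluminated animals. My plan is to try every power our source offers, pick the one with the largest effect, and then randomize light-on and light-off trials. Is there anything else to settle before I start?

**Accepted answer**

Change the calibration so that it stops early. Strong interneuron silencing can eliminate sensory responses and tip cortex into a bursty state that never reverses. Trying every power could do that before your first real trial. Randomization would then compare two conditions in an altered circuit, possibly hiding a real tuning effect.

In each animal, save spontaneous activity and reference responses before any light. With no stimulus, work upward from faint, short pulses. Once spontaneous firing clearly rises, go no higher, and run the experiment there. A starting target for 100 × (on − off)/off is 25–100%, to be recalibrated for your area and opsin. Trust firing over milliwatts, because the same brightness can produce very different suppression. When comparing tuning, subtract each condition's own baseline.

This may not apply everywhere. Reports on bright light are mixed, and nobody has established a harmful intensity or duration. Test it on your rig by repeating the light-off measurements after calibration and at the finish. If rate, burstiness, or responses stay changed, repeat gently in a fresh animal before believing a null.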